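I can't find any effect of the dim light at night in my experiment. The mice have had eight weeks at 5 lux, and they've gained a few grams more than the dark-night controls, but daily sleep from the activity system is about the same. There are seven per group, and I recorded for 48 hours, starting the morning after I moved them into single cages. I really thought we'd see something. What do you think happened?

My best bet is that you recorded the mice adjusting to their new cages. Isolation and unfamiliar surroundings alter sleep for several days, which could mask a modest difference. The extra weight also suggests the light did something, since that is a reported effect of 5 lux at night.

I'd consider these explanations, in order:

1. The mice hadn't settled. Plot the two days separately. A shift in both groups from the first to the second supports this, although similar days don't exclude it. The fix is a week of acclimation.

2. Sleep timing changed while the total stayed the same. Dim nights can flatten daily rhythms, so plot sleep hourly, and compare each phase, bout lengths and the share of activity occurring in daytime.

3. The groups are too small. Seven each gives good power only for a difference of about 1.6 standard deviations. If your confidence interval includes a difference you'd care about, the result is inconclusive. Detecting one standard deviation takes about 17 per group.

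4. The system can't see the change. Inactivity scoring counts quiet wakefulness as sleep and says nothing about depth or REM. A few hours of video will expose gross scoring errors, but stages need EEG.

Make those plots first, since they only cost an afternoon. Then, if you still have the mice, keep them on their assigned lighting, give them seven days in the recording cages with some of their old nesting material, and record for five to seven days without a cage change. Choose your main outcome beforehand; I'd use the proportion of sleep occurring at night. Measure lux inside those cages too, because frames can shade the dim group and indicator LEDs can light the controls.

During that run, weigh food at lights-on and lights-off on two extra days at the end. Dim nights can shift eating into the daytime without raising intake, so if sleep still matches, you may have a real result: altered feeding and weight with sleep amount preserved.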